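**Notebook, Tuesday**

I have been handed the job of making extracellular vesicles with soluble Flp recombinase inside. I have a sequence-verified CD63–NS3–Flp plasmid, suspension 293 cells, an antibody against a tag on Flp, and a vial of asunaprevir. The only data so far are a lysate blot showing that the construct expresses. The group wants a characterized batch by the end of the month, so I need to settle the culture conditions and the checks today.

My instinct is to hold the protease off until Flp is packaged, then wash and warm. But that depends on cleavage restarting in purified vesicles, and it doesn't appreciably do so, even over three days at 37°C. I would end up with Flp stuck to CD63. Better washing is no sure fix, since cleavage also stalls in vesicles that never met the drug. Nobody has established why.

So the main flask gets no asunaprevir. Cutting appears slow enough that some fusion will be sorted before it separates. Whatever is free at isolation is all I should count on.

I will transfect and grow the cells serum-free at 37°C. Two little flasks go alongside: one with 3 µM drug to show me the intact fusion, and one with unanchored Flp to check that passive loading is negligible.

At 48 hours I will take the medium through differential centrifugation, iodixanol flotation and a PBS wash at 4°C. Anything I don't analyze fresh goes straight to −80°C.

Next I will blot cells and vesicles, expecting tagged Flp and a fusion some 60 kDa heavier. I need two numbers, free/(free + fusion) and free Flp per particle. The first alone could flatter me if most cutting happens before sorting. To establish location, I will check that proteinase K destroys free Flp only when I add detergent.

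If there is little, I will revisit the culture conditions or move to a DnaB mini-intein modified for C-terminal cleavage, again without warming afterward. Delivery is a separate experiment, possibly needing around 50 µM chloroquine after a toxicity titration.

I am extrapolating from representative Cre blots in one line, so I have no pass mark. If I try untested ideas such as early drug withdrawal, they get a drug-free comparator and a cleavage time course.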